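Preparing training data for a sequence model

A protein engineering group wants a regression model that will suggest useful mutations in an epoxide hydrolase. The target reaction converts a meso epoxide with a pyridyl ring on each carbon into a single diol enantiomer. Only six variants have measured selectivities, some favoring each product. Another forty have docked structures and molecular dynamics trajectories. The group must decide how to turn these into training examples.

Most people would label variants by counting attack-ready frames. With aromatic rings on the reacting carbons, those labels may be noise, apparently because the decisive crowding and conjugation develop only at the transition state.

Instead, optimize both competing transition states in 300–350-atom active-site clusters with B3LYP-D3(BJ)/6-31G(d,p). Refine with larger-basis single points, zero-point energies and solvation, and label each variant with E(unwanted) − E(wanted). This approach has had little validation, so reproduce the six measured preferences before training, and treat gaps within their error as ties.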